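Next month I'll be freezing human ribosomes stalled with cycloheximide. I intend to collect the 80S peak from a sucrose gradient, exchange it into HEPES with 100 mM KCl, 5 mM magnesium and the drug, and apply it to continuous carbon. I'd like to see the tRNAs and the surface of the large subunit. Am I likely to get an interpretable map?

Your exchange removes a solute that some complexes seem to rely on, perhaps for protection at membranes or the air–water interface. Where a particle has that dependence, the map can show handling damage that resembles flexibility. Free 60S subunits are an example, since they can aggregate or lose peripheral order when sucrose is taken away.

That concern belongs to isolated subunits, however. You are collecting assembled 80S ribosomes, which reportedly need no sucrose, and your buffer should keep them assembled. Expect a well-defined large subunit, with tRNAs in the occupied classes and the customary blur at mobile stalks and long expansion segments. Go ahead with the exchange as planned.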